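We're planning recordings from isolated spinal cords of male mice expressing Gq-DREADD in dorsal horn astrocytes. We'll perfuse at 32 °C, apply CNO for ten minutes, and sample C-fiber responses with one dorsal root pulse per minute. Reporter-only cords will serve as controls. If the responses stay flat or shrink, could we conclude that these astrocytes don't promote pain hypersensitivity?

You would be drawing a broad negative from a preparation separated from its working environment. Abilities that need some accompanying challenge go unseen under such sheltered conditions. Lactococcal strains can seem equally resistant to self-digestion in buffer at 30 °C, for example, and prove different at 37 °C.

Your cord has no skin or moving limbs, so it lacks the low-threshold activity that normally arrives throughout a drug's action. You could dismiss a pain-promoting role that it had no chance to display.

In male rats, touch and movement during the first minutes of activation appear to choose the outcome: nociceptive synapses strengthen with them and weaken without. Even temporary anesthesia for dosing can abolish later hypersensitivity. For isolated mouse cord, this is a suspicion to test.

Compare CNO alone, Aβ-only root stimulation alone, and both together. Start from the rat settings of 50 Hz and 0.1 ms pulses for five minutes, confirming that stimulation itself changes nothing. If the dependence carries over, only the pairing should potentiate. For a claim about hypersensitivity, also dose awake, freely moving mice and measure mechanical thresholds.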